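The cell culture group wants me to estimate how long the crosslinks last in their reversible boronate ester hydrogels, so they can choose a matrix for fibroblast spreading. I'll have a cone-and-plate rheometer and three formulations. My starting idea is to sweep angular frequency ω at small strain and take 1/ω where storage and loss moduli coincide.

That assumes one mode, which I should test. Given two well-separated modes, a fast viscosity above roughly a quarter of the slow viscosity pulls my estimate toward the fast time.

I'll fit G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) together with G″ = Σηᵢω/(1 + ω²τᵢ²), using one and then two viscosity–time pairs (ηᵢ, τᵢ). Gels can have broader spectra, so the residuals must be patternless, and even the slower time is only a possible proxy for bond lifetime. If two pairs are needed and describe the sweeps, I'll hand over that slower time with error bars.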